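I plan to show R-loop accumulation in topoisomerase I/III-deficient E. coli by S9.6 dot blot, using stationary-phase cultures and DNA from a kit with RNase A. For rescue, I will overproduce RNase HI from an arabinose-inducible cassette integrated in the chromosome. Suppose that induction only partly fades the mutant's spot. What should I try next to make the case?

Plasmid loss is the obvious suspect, but your cassette is chromosomal. Consider instead that you are reading an aggregate signal as one component, which overstates it whenever others contribute. Peptide genes can rank too high in RNA sequencing this way, because unexplained reads from untranslated tails join the count.

Your spot can include double-stranded RNA that withstands RNase A and binds S9.6. In growing cultures it peaks in the mutant and decreases with RNase HI overproduction, and it may do the same in stationary phase. You could overestimate the remaining hybrids, and even complete rescue would not establish what had faded.

So leave induction alone and digest the DNA. For each sample, incubate two 300 ng aliquots with about 2 units of RNase III for three hours at 37°C, supplementing one with RNase H. Clean up and blot equal amounts. The double digest should be close to blank, and only the gap between the spots counts as hybrid.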